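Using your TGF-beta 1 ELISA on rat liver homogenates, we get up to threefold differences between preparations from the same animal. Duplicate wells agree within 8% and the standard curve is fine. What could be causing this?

The variation most likely arises during sample preparation, since good duplicates and standards show that the plate is performing well. I would check these causes in order.

1. Activation may be inconsistent. Most TGF-beta 1 is latent, and concentrated homogenates can buffer the acid used to release it. Bring all extracts to the same protein concentration, then follow the kit's activation volumes. A typical procedure uses 20 µL of 1 N HCl per 100 µL for 10 minutes, followed by 20 µL of 1.2 N NaOH with 0.5 M HEPES. Check on a spare aliquot that the pH falls to 3 or below and returns to 7.2 to 7.6.

2. Extraction may differ. Fix the buffer ratio at about 10 µL per mg, include protease inhibitors and homogenise on ice for a set time. Spin twice at about 12,000 g for 10 minutes, avoiding the fat layer, and normalise to total protein. Freeze single-use aliquots.

3. The tissue pieces may differ. Platelets are rich in TGF-beta 1, so residual blood matters, as does patchy fibrosis. Perfuse with cold PBS where possible and sample the same lobe, away from large vessels. Powdering a larger piece under liquid nitrogen gives more representative aliquots.

4. The liver matrix may interfere. Run three twofold dilutions and a spike of standard. If corrected values rise with dilution or recovery falls outside 80 to 120%, dilute further.

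You can separate these on one plate. Compare three independent activations of one extract, three extractions of one tissue powder, and three separate pieces of liver. The first stage at which the spread appears is the one to fix.

If some variation persists, average two or three extractions per animal and include a pooled liver control on every plate. Should the dilution or spike tests still fail, send us those results with your kit lot number and buffer recipe.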